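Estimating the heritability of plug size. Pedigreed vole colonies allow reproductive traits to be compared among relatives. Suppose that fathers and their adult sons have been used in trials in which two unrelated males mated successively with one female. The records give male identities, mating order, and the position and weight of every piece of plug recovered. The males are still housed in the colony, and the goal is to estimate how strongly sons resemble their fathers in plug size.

Heritability estimates require a measurement belonging to each individual, and assigning pieces by position does not provide one. In bank voles, even a cleanly detached cervical piece can contain both males' material. The rear piece then understates the second male's plug, and the cervical piece overstates the first male's retained material equally. Weights reveal neither this error nor how much of the first plug was lost.

1. Preserve each piece's position and mass, and the total.
2. Enter both individual masses as missing for known or suspected mixed plugs. Exclude them from the heritability analysis and report the count. They remain usable for retention analyses, with retention marked unconfirmed if judged by eye.
3. Obtain the trait from separate single matings after at least a week's rest. This step matters most. Seminal vesicle mass can stand in if it predicts single-male plug mass in your colony.
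4. Fit the father-son comparison to these values.

Intact plugs usually come from the second male, but can be fused. To confirm origin in further trials, proceed as follows.

1. For at least 40 days, feed one male a diet with half its lysine labelled with carbon-13, and feed his rival a matched unlabelled diet.
2. Sample both ends of whole plugs and both halves of every separate piece.
3. Digest with trypsin and run mass spectrometry. Select an abundant plug peptide containing one lysine and present in all samples.
4. Calculate the labelled male's share as H / [r(H + L)], where H and L are the heavy and light peak areas. Confirm from single matings that r, the heavy fraction in his own protein, is about 0.5.
5. Verify that other plug peptides agree.

Plugs confirmed to come from one male can be assigned directly. For mixed plugs, do not multiply a local share by total mass, because composition can vary along the plug. Evidence on mixing is sparse and provides neither a correction factor nor a frequency for other species.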